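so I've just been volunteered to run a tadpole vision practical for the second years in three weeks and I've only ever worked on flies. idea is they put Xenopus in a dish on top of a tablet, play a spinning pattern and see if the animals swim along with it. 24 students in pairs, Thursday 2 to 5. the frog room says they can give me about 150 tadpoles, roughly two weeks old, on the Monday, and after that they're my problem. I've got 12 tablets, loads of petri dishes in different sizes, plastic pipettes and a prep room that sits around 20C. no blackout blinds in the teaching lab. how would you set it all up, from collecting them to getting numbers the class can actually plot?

I'd test single tadpoles under cardboard boxes with peepholes.

1. Beforehand, confirm ethics cover and their fate afterwards. Pilot a looping pinwheel video with 16 black and white sectors at about 5 rpm.
2. On Monday, collect food and spare frog room water. House about five per litre, feed lightly and change a third daily. Never use untreated tap water.
3. Give the last feed on Wednesday morning and move them to clean water around 2 for a 24 hour fast, since fed tadpoles often hover and can't be scored. Check that a few swim well before class, and feed afterwards.
4. Give each pair eight, moved by cup or wide-cut pipette.
5. Centre a 9 cm dish, filled 1 cm deep, on each bagged tablet, with brightness fixed.
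6. Allow three minutes' settling, then run two minutes each of stationary, clockwise and anticlockwise. Every ten seconds, record clockwise, anticlockwise or neither.
7. Plot each animal's clockwise percentage of directional scores by condition. Stationary should average about 50%.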